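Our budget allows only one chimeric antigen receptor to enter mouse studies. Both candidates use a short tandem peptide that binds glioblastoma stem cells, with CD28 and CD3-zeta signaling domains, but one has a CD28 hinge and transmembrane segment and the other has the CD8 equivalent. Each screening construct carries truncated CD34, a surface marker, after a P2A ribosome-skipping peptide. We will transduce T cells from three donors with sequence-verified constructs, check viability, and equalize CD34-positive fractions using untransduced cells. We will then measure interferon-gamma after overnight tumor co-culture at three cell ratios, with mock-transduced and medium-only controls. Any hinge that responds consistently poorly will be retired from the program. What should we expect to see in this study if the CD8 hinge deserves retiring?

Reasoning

Matching CD34-positive fractions will give both arms the same share of transduced cells, but I need to consider whether it gives them the same amount of usable receptor. P2A yields two separate proteins from one transcript. After that split, each must fold, reach the membrane and stay there independently. Truncated CD34 could therefore stain brightly while its partner is retained in the endoplasmic reticulum or degraded. Hinge and transmembrane segments influence those very steps, and sequence verification cannot reveal a trafficking failure.

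That matters because weak interferon-gamma would have two explanations. The CD8 version might reach the surface and signal poorly, or this particular peptide-hinge junction might prevent display, which a small linker change could fix. Either defect is built into the construct, so it would recur in all three donors at every ratio. Consistency cannot separate them. Both would justify preferring the other construct today, but failed display would be thin grounds for retiring a hinge from the whole program.

Could the CD28 version merely look better through antigen-independent signaling? That would raise interferon-gamma in its medium-only wells, so it would be visible. Donor reactivity against the tumor would likewise appear with mock-transduced cells, and the viability check covers unhealthy cultures. Saturation could hide a difference at one cell ratio, but is much less likely across three. None of these worries me enough to change the design.

If the CD8 hinge deserves retiring, I would expect little tumor-induced interferon-gamma across donors and ratios, alongside a clear CD28 response, despite comparable receptor on the cell surface. I am confident that the present design cannot establish that last condition, although I cannot say whether display will actually fail. Stain the receptor itself on intact CD34-positive cells, using a reagent against the shared peptide or an identical extracellular tag. Retire the hinge if it is displayed and still responds poorly, and treat absent surface receptor as a construct problem that leaves its signaling ability untested.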